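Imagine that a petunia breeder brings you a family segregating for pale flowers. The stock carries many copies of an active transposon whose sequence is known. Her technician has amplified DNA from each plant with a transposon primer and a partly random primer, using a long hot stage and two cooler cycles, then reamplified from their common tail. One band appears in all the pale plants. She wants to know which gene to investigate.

Your answer depends on whether that band borders a transposon, and you should expect that it does. If you simply counted sites for the random primer, which we call the walker, you would dismiss the gel as background. But a site has to be used. Ten degenerate bases divide the walker into about a million variants, so priming is inefficient.

Call its probability p. With T transposon ends and L linear cycles, junctions scale as T × L × p. Background from N site pairs needs two hits and scales as N × p². Even if N is a hundred times T × L, junctions win when p is well under one percent. Every additional cool cycle gives background another chance, so guard that number above everything else.

Here is how you run it. Make an outward-facing primer with 26–32 matching bases, melting at about 65°C or higher, and add a tail of about 19 bases. Build walkers from that tail, ten degenerate bases and a six-base 3' palindrome, preferably GC-rich. Try at least four separately.

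Mix 30–40 ng of DNA with 0.2 µM specific primer and 0.3–0.5 µM walker. Use Taq, since proofreading may damage the anchor. Anneal and extend at 72°C for about twenty cycles, then anneal at 55–65°C for one to three. Never go past five. Dilute 20- to 30-fold into 0.4 µM tail primer and run 23–29 two-step cycles at 70–72°C.

Carry single-primer controls through both rounds. If the walker alone makes bands, remove cool cycles. If the specific primer does, suspect inverted copies or mispriming. If known insertions vanish, lower the linear-stage annealing temperature. Save nesting for stubborn background.

Finally, clone her band, because its ends are identical, and look for transposon sequence running beyond the primer into the flank. That flank points to her candidate gene. Do check, because this mechanism is inferred from one laboratory's maize work, and some insertions may be missed.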